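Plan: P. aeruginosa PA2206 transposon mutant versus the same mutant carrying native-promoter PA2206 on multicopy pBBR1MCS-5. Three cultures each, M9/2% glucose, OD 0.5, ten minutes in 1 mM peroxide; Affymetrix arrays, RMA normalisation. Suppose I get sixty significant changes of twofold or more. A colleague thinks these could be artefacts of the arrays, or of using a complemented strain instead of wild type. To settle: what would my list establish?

Let's imagine the list proved wrong despite clean replicates, and work backwards. Could the arrays have done it? Both strains share a genetic background, so probe biases largely cancel. RMA can mislead when much of the transcriptome moves one way, but sixty genes are about 1% of the genome, and both strains receive peroxide. RMA also tends to compress fold changes. A few entries could be false, but wholesale invention is unlikely.

What about complementation? Using the same mutant on both sides cancels the transposon and any secondary mutations, which is an advantage over wild type. Extra copies could exaggerate responses or recruit weak targets. With a native promoter and modest copy number, we would expect this to affect magnitudes and marginal genes more than the core list.

The step that replicates cannot check is plasmid carriage itself. The backbone probably contributes few twofold changes, but gentamicin in only one culture could add its own stress response. The plan doesn't specify this, so we should give the mutant empty pBBR1MCS-5 and keep antibiotic conditions identical.

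With those matched, our list would establish which transcripts respond, directly or indirectly, to restoring PA2206 during this peroxide exposure, and your colleague's objections would not overturn it. We would set aside PA2206 itself, which differs by construction. The list would not establish direct promoter binding, wild-type effect sizes or a requirement for peroxide. Running RT-qPCR on key genes, including wild type and untreated cultures, would address the last two.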